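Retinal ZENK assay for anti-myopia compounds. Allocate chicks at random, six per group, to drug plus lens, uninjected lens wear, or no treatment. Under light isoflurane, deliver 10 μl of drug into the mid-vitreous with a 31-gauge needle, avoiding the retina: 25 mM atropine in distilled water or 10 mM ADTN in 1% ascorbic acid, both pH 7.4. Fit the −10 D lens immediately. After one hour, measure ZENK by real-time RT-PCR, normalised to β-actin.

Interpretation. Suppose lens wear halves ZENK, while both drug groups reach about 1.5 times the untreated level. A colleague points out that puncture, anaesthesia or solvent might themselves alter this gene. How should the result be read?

Let's start with what we measure: ZENK message averaged over the retina, which follows neuronal activity within tens of minutes and can also respond to injury. We have untreated at 1, lens at 0.5 and drug plus lens at 1.5. If the drugs did nothing, we would expect 0.5, unless the procedure itself tripled expression. Since only the drug groups were injected, our colleague's alternative is fair, and we need to ask whether it could be that large.

Take the puncture first. Damaged retina can induce ZENK, including in Müller glia, but we are placing a fine needle in the vitreous and avoiding the retina. A small responding patch would need enormous induction to triple the whole-tissue average. Brief, light isoflurane wears off within minutes and would more plausibly dampen visually driven expression than raise it threefold.

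Now take the solvents. Ten microlitres enters very roughly 200 microlitres of vitreous, so we have about twentyfold dilution, a modest osmotic change and a transient pressure rise. Both solutions are neutralised, and ascorbate ends up at a few millimolar. Water and ascorbate would each have to produce a large response from these mild disturbances. By comparison, the drugs reach roughly 1 mM and 0.5 mM, ample to alter retinal signalling. Their matching results could suggest a shared artefact, but also fit two strong stimuli converging on one response.

So we should read this as both drugs most likely preventing the lens-induced fall and lifting ZENK above the untreated level. The procedure may contribute a little, but is unlikely to explain a threefold difference. Anaesthetised, vehicle-injected lens groups would measure that contribution, and we would expect them near 0.5. Whether the compounds slow eye growth needs its own measurement.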